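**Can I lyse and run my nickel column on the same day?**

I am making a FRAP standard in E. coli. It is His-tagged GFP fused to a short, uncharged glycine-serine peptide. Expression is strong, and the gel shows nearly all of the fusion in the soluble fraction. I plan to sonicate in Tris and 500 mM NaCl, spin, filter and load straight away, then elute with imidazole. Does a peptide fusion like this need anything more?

A band in the soluble fraction shows that a protein stays in solution, but it does not show that its tag can reach the nickel. That distinction matters for fusions with cationic or amphipathic peptides, which often end up in the flow-through and wash, possibly because the tag is masked. For those, it can help to mix the unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature and to elute with the same detergent present.

Your peptide is uncharged glycine and serine, so it is neither cationic nor amphipathic. There is no reason to expect that problem, and a warm overnight incubation would only add time and an opportunity for proteolysis.

Go ahead with your same-day plan. Keep the lysate cold, use EDTA-free protease inhibitors, and clarify and filter it. Load, wash until the absorbance settles, and elute with a gradient to 500 mM imidazole. Run the fractions on a gel as you normally would, pool the clean green ones, and dialyze them into your imaging buffer.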